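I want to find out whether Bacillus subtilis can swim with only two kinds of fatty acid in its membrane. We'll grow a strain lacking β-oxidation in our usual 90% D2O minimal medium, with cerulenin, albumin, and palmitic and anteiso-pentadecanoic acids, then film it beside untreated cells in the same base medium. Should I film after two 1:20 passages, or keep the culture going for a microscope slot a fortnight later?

Most people would worry that heavy water slows swimming, but your comparison cells will be in it too.

My concern is that the early date relies on growth alone to remove something the cells normally manufacture. Dilution accounts for the starting stock, and any production that slips past a block adds to what remains. Two passages predict 0.25% native chains, yet in this system, clearing them and adapting the cells takes five to eight. Lingering synthesis might be why, though that is untested. Film early, and you could credit two fatty acids with swimming that depends on native chains, or blame them for the sluggishness of cells that are still adapting.

Take the later slot. Add fresh cerulenin at each inoculation, titrating the batch from about 50 µg/mL, and grow to OD600 0.8–1.0 before each dilution. Keep a parallel culture with cerulenin but no fatty acids, in which growth would mean that the block has failed. Run GC/MS on fatty acid methyl esters at every passage, and film only once the iso-branched chains and anteiso-17:0 are undetectable.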